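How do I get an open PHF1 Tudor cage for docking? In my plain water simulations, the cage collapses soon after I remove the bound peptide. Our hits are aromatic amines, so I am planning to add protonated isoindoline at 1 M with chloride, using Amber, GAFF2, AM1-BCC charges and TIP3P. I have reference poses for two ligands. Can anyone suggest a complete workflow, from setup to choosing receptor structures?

Be ready to keep the probes apart artificially. Although every isoindoline carries a positive charge, it can π-stack enough in this force field to spoil mixing, probably helped by counterion screening. Simply adding it and running may leave too few free probes to open the cage.

1. Simulate your box briefly without modifications. Plot the radial distribution function between ring centres and track cluster sizes. A strong peak around 3.5–6 Å, together with stacks that survive, indicates aggregation. If the probes already mix, skip to step 6.

2. Add a dummy atom with no charge, held at the centre of the probe's aromatic ring.

3. Let dummies interact through U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], using Rmin = 12 Å and ε = 0.0001 kcal/mol. Your parameter file expects Rmin/2, so write 6 Å. The penalty is about 53 kcal/mol at 4 Å, 3.6 at 5 Å and 0.4 at 6 Å, and is negligible farther out.

4. Remove the dummy's Lennard-Jones interactions with every other atom type, using changeLJPair in ParmEd. Default combining rules would make it push away water and cage residues.

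5. Repeat the pilot. The stacking peak should be absent, and the curve should level off near one.

6. Run ten replicas of 20 ns, discarding the first 10 ns of each for mixing.

7. Run a separate set with a neutral probe such as acetonitrile or pyrimidine, since different probes can reveal different conformations.

8. Cluster frames by cage side-chain RMSD. Closed states usually dominate, so examine the small clusters by pocket volume, by cross-cage distance and by eye.

9. Dock your two ligands into the candidates, aiming for poses within 2 Å RMSD of the references.

Support for the correction is narrow, resting on short simulations of one probe and force field, and it does not establish how real solutions behave. The dummy can also prevent probes from sharing a pocket, and you should leave it out if you ever study self-association itself.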